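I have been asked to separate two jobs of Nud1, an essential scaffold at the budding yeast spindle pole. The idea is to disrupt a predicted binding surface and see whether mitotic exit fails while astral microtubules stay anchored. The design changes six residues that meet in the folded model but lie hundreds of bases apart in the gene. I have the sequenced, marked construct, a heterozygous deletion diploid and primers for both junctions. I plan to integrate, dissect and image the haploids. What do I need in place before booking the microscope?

The six residues make one patch on the protein, but on the DNA they are dispersed, and my junction primers tell me nothing about any of them. I am tempted to assume that they must all enter together because the target chromosome lacks the gene. That assumption fails for CDC24 in budding yeast. There, a fragment with scattered substitutions can replace the deletion marker and pass PCR, while the haploids end up wild type at one or both of the two sites nearest the 5′ end.

That is one gene and one fragment design, so I can't say that NUD1 will do the same. Still, if I unknowingly imaged a partly intact surface and saw normal mitotic exit, I might discard a good hypothesis. The sequence of my construct is no protection, since it only shows what I put in.

So my order of work will be this.

1. I will integrate the fragment, check marker exchange and junctions, and dissect tetrads.
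2. I will extract genomic DNA from each haploid I mean to image and sequence the whole NUD1 allele with overlapping reads.
3. I will align the reads to the construct and tick off all six changes. Any residue that reads as wild type is untested in that strain, and its loss is no evidence that it matters for binding.
4. If changes keep dropping out, I will put the complete allele on a centromeric plasmid, transform the heterozygous diploid, sporulate it, and pick haploids with both the deletion and the plasmid.
5. I will sequence those haploids as well, since better retention on a plasmid isn't established. I will compare them with wild-type NUD1 on the same vector, because I will have lost the native locus and fixed copy number.

If an integrant shows all six changes, I will keep it and book the microscope.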